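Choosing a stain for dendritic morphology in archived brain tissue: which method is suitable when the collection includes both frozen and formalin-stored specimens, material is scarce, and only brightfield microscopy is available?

I'd use Golgi-Kopsch, a silver method that works on formalin-stored tissue and gives black dendrites in brightfield. Thaw the frozen samples directly in cold buffered formalin and fix for one to two weeks so both sets can share a protocol.

- Keep 3 mm blocks in 3% potassium dichromate for 3 to 7 days, then 0.75% silver nitrate for 1 to 3 days, both in darkness.
- Cut at 100 to 150 µm, dehydrate and mount.
- If few cells fill, repeat both baths, checking a test section before cutting the whole block.

Golgi-Cox is an alternative for the frozen material alone, but performs poorly after long formalin storage. If you use it on unfixed frozen human tissue, impregnate in an ice-water bath for about 30 days to limit autolysis, though distal dendrites may fill less fully. Pilot on your least valuable pieces, and include storage history in the analysis because it affects dendritic filling.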